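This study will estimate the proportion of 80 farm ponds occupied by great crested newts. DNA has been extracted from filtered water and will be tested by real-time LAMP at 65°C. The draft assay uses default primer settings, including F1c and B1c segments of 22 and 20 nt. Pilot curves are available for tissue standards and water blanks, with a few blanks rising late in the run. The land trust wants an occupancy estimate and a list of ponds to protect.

An estimate made directly with the draft assay could count primer-derived products as newts and overstate occupancy. Imposing an early cutoff could instead discard ponds with little DNA. We will therefore settle the inner primers before using any survey extract.

**Candidates.** Four FIP/BIP pairs will be made by shortening F1c and B1c simultaneously at their 5′ ends. Approximate targets for both segments are 17 nt (Tm 57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C). The last is included because background sometimes persists until that point. Such stems often improve speed or background, which a search near the default length would miss. They probably remain functional because they close intramolecularly. We will stop short of 10 nt, where reactions tend to slow.

**Design checks.** F2, B2, outer and loop primers will be identical throughout. Nearest-neighbor Tm will be computed on each isolated stem and treated as approximate, with additional bases allowed in AT-rich sequence. Complete inner primers will undergo especially strict dimer checks.

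**Selection.** All four pairs will be run for 90 minutes with replicate standards and no-template controls, since one length does not predict its neighbors. The worst control will place each pair in one of four classes, from best to worst: minimal signal, weak endpoint signal, amplification later than 45 minutes, and amplification earlier than that. The quickest pair within the best class will advance. If no pair is clean, we will redesign at a different site.

**Confirmation.** Support for these lengths is narrow, and their effect on detection limit is unknown. We will run about 20 negatives and dilute newt DNA into newt-free pond extract. Doubtful products will be examined on a gel, where true products form ladders and false ones tend to smear.

**Occupancy.** The assay and calling rule will then be locked. Pond results will be reported alongside the measured detection limit and false-positive rate.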